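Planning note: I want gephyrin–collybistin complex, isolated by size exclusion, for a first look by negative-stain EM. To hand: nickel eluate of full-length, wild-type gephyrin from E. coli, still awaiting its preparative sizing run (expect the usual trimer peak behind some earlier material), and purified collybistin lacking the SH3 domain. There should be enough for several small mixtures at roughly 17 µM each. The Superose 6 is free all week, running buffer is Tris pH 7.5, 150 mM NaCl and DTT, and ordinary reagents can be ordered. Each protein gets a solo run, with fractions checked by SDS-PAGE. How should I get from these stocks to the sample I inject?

The obvious route is to keep the gephyrin trimer peak, mix it with collybistin and inject. An early peak from that mixture could be complex, but it could also be gephyrin associating with itself or collybistin aggregating. The solo runs and gels largely separate these readings, because binding should move collybistin into fractions where it does not appear alone.

Two unshifted peaks would be harder to interpret. Autoinhibition is an unlikely cause, since the SH3 domain is absent, and the buffer is mild and reducing. Weak binding is a real risk, because a 17 µM mixture is diluted severalfold on the column. There is also a cause that would be introduced before mixing. Gephyrin trimerises through its G domain and can assemble further through its E domain, so the earlier material may contain real higher oligomers as well as aggregate. Collybistin binds in the E-domain region, and its retention could depend on that assembly or on having several sites close together. Keeping only trimers might therefore discard the form that binds best, and adjusting ratios or incubation times would not necessarily recover it.

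Nothing given establishes which form is better. Using unfractionated eluate would keep both, but its early material would overlap the expected complex and obscure the source of any binding. Crosslinking at the outset could trap incidental contacts and spoil a first look at the particles. With a free column and enough protein for several mixtures, comparing the forms directly costs little.

The preparative run should therefore be collected as two pools, the trimer and the soluble earlier material confirmed as gephyrin by SDS-PAGE. Mix each separately with collybistin at about 17 µM per monomer, or as near as the pool allows, incubate for about 30 minutes in running buffer, spin briefly and inject a small volume, giving each pool its own solo run. Make grids promptly from whichever mixture shifts collybistin into the gephyrin fractions. If neither does, repeat with mild crosslinking before injection, treating the solo samples identically.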